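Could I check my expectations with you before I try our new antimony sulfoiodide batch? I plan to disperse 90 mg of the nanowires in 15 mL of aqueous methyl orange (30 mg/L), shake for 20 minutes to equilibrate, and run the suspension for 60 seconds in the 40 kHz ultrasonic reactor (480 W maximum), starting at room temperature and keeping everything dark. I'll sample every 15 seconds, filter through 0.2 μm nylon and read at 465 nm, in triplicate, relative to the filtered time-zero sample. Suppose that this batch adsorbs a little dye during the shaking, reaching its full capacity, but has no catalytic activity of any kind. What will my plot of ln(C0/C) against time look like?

Your 15 mL contains 450 μg of dye, which can stay dissolved, bind to the wires, react or remain on the filter. Whatever binds during shaking is already missing from the time-zero sample, so it cancels. Ultrasound could expose fresh surface by breaking the wires, but a batch that holds little dye at full capacity has little scope to take more. As a rough illustration, if it bound 5% and gained a fifth more surface, ln(C0/C) would rise by only 0.01.

The dissolved dye also meets radicals from cavitation, which needs no catalyst. However, even a 5% loss in your run would require a rate constant of about 0.05 per minute. Methyl orange is charged and nonvolatile, so it stays outside the bubbles, and unassisted bleaching at 40 kHz generally takes tens of minutes to hours. I would expect roughly a percent or less in 60 seconds.

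The filter could take much more, because nylon binds sulfonated dyes and a 1 mL sample carries at most 30 μg. A constant fractional loss cancels against your filtered time zero, but a reused filter would gradually saturate and push the plot negative. Acid from surface hydrolysis of the wires could strengthen binding, although the pH would have to shift appreciably during that one minute, after twenty minutes already in water. Protonation itself changes absorbance little at 465 nm, which is near the isosbestic point. Use a fresh filter and identical volumes each time, and check that the time-zero filtrate retains a healthy absorbance.

Your plot should be essentially flat at zero from 0 to 60 seconds, with scatter of roughly a few hundredths. The initial adsorption will give neither a step nor a slope, because it is already included in C0.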